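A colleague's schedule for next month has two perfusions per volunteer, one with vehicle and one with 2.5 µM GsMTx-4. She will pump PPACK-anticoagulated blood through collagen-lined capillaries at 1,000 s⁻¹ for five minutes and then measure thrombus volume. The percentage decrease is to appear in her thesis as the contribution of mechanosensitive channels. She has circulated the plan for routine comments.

The proposed pair measures the peptide's total effect, but her interpretation may claim too much. In washed platelets, GsMTx-4 also blunts P2X1 calcium signals by about two-fifths, and thrombi in whole blood grow partly through P2X1.

Each volunteer's sample should provide two more perfusions, one with the P2X1 antagonist NF449 at 1 µM and one with NF449 plus 2.5 µM GsMTx-4. Comparing these tests whether the peptide acts beyond P2X1. She should schedule all four runs and give both decreases, the original relative to vehicle and the new one relative to NF449 alone.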